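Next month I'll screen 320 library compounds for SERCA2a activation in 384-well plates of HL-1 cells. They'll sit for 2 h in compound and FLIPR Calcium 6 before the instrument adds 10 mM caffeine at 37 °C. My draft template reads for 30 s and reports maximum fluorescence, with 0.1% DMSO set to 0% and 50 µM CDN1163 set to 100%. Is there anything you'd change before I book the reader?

Yes, change what defines your scale. With this protocol CDN1163 gives the higher peak you want, but it also slows the return to baseline. Expect half-decay to go from a few seconds in vehicle to approaching a minute at high doses. Your template would treat that as a simple amplitude standard and could stop before the signal had fallen halfway.

Make the score (peak − baseline) / (mean DMSO peak − mean DMSO baseline), so that vehicle equals 1. Set the reader for a 10 s baseline, 2 s intervals and 3 min after addition. Have it also export the time from peak to 50% recovery, and track that across doses when you retest hits.

Before screening, run one plate with DMSO and 2, 6, 20 and 50 µM CDN1163. If you want a reference for height only, look first among the lower doses, although none is guaranteed to qualify. It must raise the peak while keeping half-decay near DMSO's.

Otherwise, leave CDN1163 on each plate simply as evidence of a response. Call hits against vehicle, and take both fast- and slow-decaying ones into a microsomal NADH-coupled ATPase assay.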